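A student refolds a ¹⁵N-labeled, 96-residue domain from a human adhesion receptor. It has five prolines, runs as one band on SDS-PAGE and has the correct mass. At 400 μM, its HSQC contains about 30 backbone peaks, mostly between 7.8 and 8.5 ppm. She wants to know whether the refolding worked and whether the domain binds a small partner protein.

**How can such a spectrum arise?**

Disorder clusters peaks, but so does aggregation of a folded domain. Slow tumbling erases core signals and spares mobile segments. Seeing 30 of the expected 90 peaks (96 − 5 − 1) suggests broadening, although overlap contributes. Her gel and mass would miss noncovalent aggregates.

**What should she do before refolding again?**

She should dilute an aliquot to about 20 μM, acquire much longer and add CHAPS stepwise toward 10 mM at fixed pH and temperature. Counting dispersed and total peaks at low contours, she should choose the mildest condition approaching 90. Many new dispersed peaks would justify keeping the batch, whereas a nearly complete, sharp cluster would favor disorder. Evidence for this remedy is limited, so light scattering is a useful cross-check.

**How should she test binding?**

Because CHAPS might interfere, she should omit it and add a slight excess of unlabeled domain to ¹⁵N-labeled partner, watching for fading as well as shifts. A nonbinding control domain, and affinities of constructs with and without her domain, help establish specificity.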